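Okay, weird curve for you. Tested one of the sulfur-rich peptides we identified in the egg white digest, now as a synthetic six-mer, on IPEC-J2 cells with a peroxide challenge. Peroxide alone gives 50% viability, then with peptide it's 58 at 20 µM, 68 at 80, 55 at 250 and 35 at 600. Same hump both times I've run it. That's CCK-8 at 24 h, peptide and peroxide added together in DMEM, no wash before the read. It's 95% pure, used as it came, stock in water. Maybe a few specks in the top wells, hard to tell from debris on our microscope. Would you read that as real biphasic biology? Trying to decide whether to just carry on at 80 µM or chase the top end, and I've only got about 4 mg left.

Probably not. I'd suspect peroxide scavenging in the medium, overtaken at high doses by precipitation or, if there's free cysteine, thiol autoxidation. Residual TFA is less likely. Carry on at 80 µM after one control plate, costing about 1 mg:

1. Incubate 80 and 600 µM without cells, with and without peroxide. Look for specks and yellowing, then add CCK-8, which thiols reduce directly. Stay below any precipitating dose, and neutralise if acidic.
2. Give cells 80 and 600 µM alone, with and without catalase (500 U/ml). Rescue implicates peptide-generated peroxide.
3. Compare co-addition at 80 µM with overnight pretreatment, washed off before challenge. Protection surviving washout suggests a cellular effect; otherwise, report probable scavenging.

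Replace the medium before adding CCK-8 to any cells.

If peptide alone kills, check the certificate for uncapped terminal cysteines, which can make short peptides toxic. Acetylating and amidating the ends may then help, though it would no longer match your digest fragment.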